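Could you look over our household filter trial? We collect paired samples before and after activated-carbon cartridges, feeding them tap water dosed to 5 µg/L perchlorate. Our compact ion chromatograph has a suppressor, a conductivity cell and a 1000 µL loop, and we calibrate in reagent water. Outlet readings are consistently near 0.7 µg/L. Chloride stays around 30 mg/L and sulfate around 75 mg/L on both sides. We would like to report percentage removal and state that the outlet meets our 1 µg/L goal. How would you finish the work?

In large injections, perchlorate rides on the tail of the common anions, and the fraction lost grows as its concentration drops. Your outlet could read 30–50% low while your inlet loses much less. Pairing therefore does not cancel the error. Removal looks too good, and 0.7 µg/L may really exceed your goal.

First, fortify similar perchlorate-free water at 1 and 5 µg/L. Run both at 500, 750 and 1000 µL, dividing each response by its reagent-water counterpart to obtain recovery. Not all labs find the same bias, so let this decide.

Second, choose a volume that gives adequate sensitivity and 85–115% recovery. Smaller injections usually recover better. If none works, use barium/silver/hydrogen-form cartridges, adding calcium chloride if calcium is low or unknown. Rinse with 15 mL of water, load at up to 2 mL/min and discard the first 6 mL. Treat blanks and low spikes identically, and validate quantification at outlet levels.

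Third, remeasure and calculate removal as 100 × (1 − outlet/inlet). For old readings, provisionally divide each by its own level's recovery. Confirm borderline outlets by mass spectrometry.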